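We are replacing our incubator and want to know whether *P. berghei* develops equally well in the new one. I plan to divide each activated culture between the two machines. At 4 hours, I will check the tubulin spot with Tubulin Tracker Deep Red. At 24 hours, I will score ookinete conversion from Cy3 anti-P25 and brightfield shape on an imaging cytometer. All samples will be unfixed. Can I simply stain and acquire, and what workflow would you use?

You can stain and acquire at both times. The case that needs more is imaging microtubules in unfixed mature ookinetes, because their membrane hinders Tubulin Tracker and they can look falsely empty. For that purpose, the default is 2 minutes in 250 µg/mL lysophosphatidylcholine and a wash, which gets some cells to label. Labs differ in what they find, so anyone doing it should compare treated and untreated cells first.

Your late samples, however, are scored by P25 and shape alone. The antibody binds the outside of the cell, and brightfield supplies the outline, so nothing has to cross the membrane. Your only tubulin measurement comes at 4 hours, when the dye enters unaided.

I would run it this way:

1. Prepare PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA as your staining buffer.
2. At 4 hours, incubate an aliquot from each incubator with tracker at 1:2000 and anti-P25 for 45 minutes at room temperature.
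3. At 24 hours, disperse the remaining cells through a 26-gauge needle so that clumped ookinetes aren't lost from the count. Stain with anti-P25 for the same time at the same temperature.
4. Before each acquisition, transfer the cells to Dulbecco's PBS lacking calcium and magnesium and strain them through 40 µm mesh.
5. Select focused, single, P25-positive cells. Retain the round ones, since they represent the females and zygotes that have not converted.
6. Score the early samples for the proportion with a spot. For the late samples, calculate percent conversion as 100 times the number of ookinete-shaped cells divided by all P25-positive cells.
7. Repeat with independent cultures, keeping the two halves of each paired in the analysis.

Leave the cells unpermeabilized, and judge the new incubator on those paired conversion values.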